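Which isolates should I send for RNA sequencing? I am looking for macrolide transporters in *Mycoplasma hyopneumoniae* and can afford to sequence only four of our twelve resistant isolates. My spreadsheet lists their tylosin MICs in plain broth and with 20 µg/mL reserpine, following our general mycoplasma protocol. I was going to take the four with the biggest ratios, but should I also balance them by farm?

Remeasure before choosing. Reserpine at 20 µg/mL restricts this organism's growth, so your ranking may partly reflect sensitivity to reserpine itself. Repeat at 5 µg/mL, where growth can remain normal and several-hundredfold reductions are still possible.

Because tolerance is documented in very few strains, require each isolate's reserpine-only culture to change color with its solvent control, and confirm with daily colony counts over four days. Reduce the dose if growth lags. Shortlist isolates whose MICs still reproducibly fall at least fourfold, then consider farms. Expression data cannot rescue a misleading selection.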